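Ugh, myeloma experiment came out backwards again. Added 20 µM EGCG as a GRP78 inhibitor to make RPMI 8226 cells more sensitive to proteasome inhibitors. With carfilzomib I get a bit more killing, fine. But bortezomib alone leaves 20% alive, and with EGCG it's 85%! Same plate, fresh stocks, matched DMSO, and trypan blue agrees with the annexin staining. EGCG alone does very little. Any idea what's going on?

EGCG is almost certainly inactivating your bortezomib. Its adjacent phenolic hydroxyls bind the drug's boronic acid, forming an ester that can't inhibit the proteasome. This is a documented interaction, and carfilzomib escapes because it's an epoxyketone.

To confirm, measure chymotrypsin-like proteasome activity after one to two hours with each drug, with and without EGCG. You should lose inhibition only with bortezomib. A blot for ubiquitinated proteins at about six hours would also do.

For the next experiment, stay with carfilzomib, since ixazomib is also a boronate. If you need bortezomib, replace EGCG with GRP78 siRNA or HA15. The knockdown is worth doing anyway, because EGCG hits too many targets to credit the extra carfilzomib killing to GRP78.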